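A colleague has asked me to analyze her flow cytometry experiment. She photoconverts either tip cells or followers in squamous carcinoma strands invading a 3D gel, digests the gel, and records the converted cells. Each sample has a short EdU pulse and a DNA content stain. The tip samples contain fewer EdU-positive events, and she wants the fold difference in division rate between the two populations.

Photoconversion records where a cell was when she lit it, which may not be where it would have divided. A follower can replicate, advance through G2, and reach mitosis as a leader. Her EdU ratio might therefore point the wrong way, just as it could in sections.

I can start by dividing EdU-negative 4N events by EdU-positive events in each sample. That gate includes mitotic and any tetraploid G1 cells, so the repeat needs cyclin B1, phospho-histone H3, and Ki-67. Sorting on two-color FUCCI would leave S and G2 mixed.

Higher G2/S and M/Ki-67 at tips would suggest forward drift, assuming similar phase durations. I will also request pulses spanning 15 to 120 minutes with immediate harvest. Drift should make the older, EdU-free G2 cells more tip-enriched than the recently labeled ones.

The fold difference I give her will be the tip mitotic fraction over the follower mitotic fraction. Since drift is not found consistently, and slow mitosis would inflate that number, I will check it against divisions per cell-hour in intact, living strands.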